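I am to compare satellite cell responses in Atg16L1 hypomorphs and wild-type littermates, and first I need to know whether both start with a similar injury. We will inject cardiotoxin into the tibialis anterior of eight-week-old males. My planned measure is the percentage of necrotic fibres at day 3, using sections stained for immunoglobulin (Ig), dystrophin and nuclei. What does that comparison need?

The hypomorphs, unlike wild-types, take up Ig widely in normal-looking fibres outside the lesion at day 3, though that picture comes from images without counts. Dystrophin is displaced too, yet these fibres apparently survive: by day 6 the region is Ig-negative, with sarcolemmal dystrophin. Including them could make matched injuries look unequal.

I'll separately tally Ig-positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate. Then I'll compare that region in a day-6 cohort with uninjured mutants, and call those fibres necrotic only if it has been replaced.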